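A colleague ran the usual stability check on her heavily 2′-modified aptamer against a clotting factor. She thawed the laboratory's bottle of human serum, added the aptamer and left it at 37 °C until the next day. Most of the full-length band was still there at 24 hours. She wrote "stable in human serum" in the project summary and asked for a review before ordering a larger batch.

This pass may credit the aptamer for what was merely a mild bottle of serum. Another donor's nucleases could cut its half-life more than tenfold, and even an approved drug's oligonucleotide can miss a 24-hour cutoff. She should repeat in at least three separate human sera, none heat-inactivated, sampling from five minutes through 24 hours. Pegaptanib's oligonucleotide, matched for PEG status, should run alongside. As a provisional rule, she can scale up if her half-life equals or exceeds the benchmark's in reactive serum and meets her needs in the others.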